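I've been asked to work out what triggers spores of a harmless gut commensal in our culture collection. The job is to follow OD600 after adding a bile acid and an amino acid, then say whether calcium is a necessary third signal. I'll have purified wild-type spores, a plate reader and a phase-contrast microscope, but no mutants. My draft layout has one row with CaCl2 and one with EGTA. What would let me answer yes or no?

My EGTA row changes more than I intend. Reagents and spores can carry trace calcium, and stripping it out disrupts anything that uses it, whether or not that involves sensing. EGTA binds other metals too.

C. difficile shows how this can mislead. In vitro, 630∆erm spores in HEPES-saline germinate with taurocholate and glycine without added calcium, even when they lack their calcium dipicolinate store. Yet EGTA starts inhibiting them at 2–10 µM. That isn't established for my commensal, so I'll borrow the design and find my own dose.

1. I'll run the two germinants in ordinary buffer and call this "no added calcium." This is the most important change, and the calcium-supplemented row gets compared with it.
2. I'll include spores without germinants to follow settling, since I have no nongerminating mutant.
3. I'll check weak or flat traces by time-lapse microscopy. A small response is easy to miss by optical density.
4. In separate wells, I'll titrate EGTA. If it inhibits, I'll take the lowest concentration that largely blocks germination.
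5. At that concentration, I'll compare no addition, EGTA alone, equimolar CaCl2 alone, and the two together, all with one spore batch and the same germinants. The combination tests whether calcium restores the response, and CaCl2 alone shows whether that amount stimulates it anyway.

The full design uses store-free spores, because wild-type C. difficile spores release calcium that stimulates their neighbors. With only wild type available, I can't exclude a contribution from my organism's store, so my claim has to stop at added calcium.

If the ordinary wells germinate, I'll write that these spores need no added calcium under my conditions. Any EGTA block will go in its own paragraph, as a finding about trace-metal depletion. I'm redrawing the plate with ordinary buffer as the reference.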